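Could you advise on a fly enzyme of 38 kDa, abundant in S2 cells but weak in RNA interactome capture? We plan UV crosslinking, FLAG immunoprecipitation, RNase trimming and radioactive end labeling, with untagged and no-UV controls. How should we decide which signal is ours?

Predicted mass is the tempting criterion, but it describes typical molecules, and such criteria lose the unusual positives. Hearing researchers who test brain responses only at a tone's central frequency miss listeners detectable only at a side frequency.

Your weak capture might likewise come from a few copies that bind well and migrate elsewhere, which you would dismiss as contamination. The precedent is thin and from yeast, so check.

Image the whole membrane, then probe it for FLAG, including long exposures. Match UV-dependent, tag-dependent label to FLAG bands of any size, and divide each band's radioactivity by its own unsaturated FLAG signal. Even a form present without UV could arise after lysis, so exclude cleavage using lysate incubation and protease inhibitors, especially for faster bands. Labeling efficiency also varies, so a blank main band may still bind RNA.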